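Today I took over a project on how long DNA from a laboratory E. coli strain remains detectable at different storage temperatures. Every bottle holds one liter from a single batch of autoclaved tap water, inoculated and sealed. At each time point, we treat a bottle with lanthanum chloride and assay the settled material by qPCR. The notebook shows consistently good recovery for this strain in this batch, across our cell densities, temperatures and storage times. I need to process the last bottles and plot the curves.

Before I start, I should ask whether those recovery checks apply to my bottles. Lanthanum capture can collapse when a procedure established in autoclaved tap water is moved to fresh tap water, probably because of insufficient alkalinity. In that case, I would dissolve sodium bicarbonate to 20 mM before adding the lanthanum and check capture again.

Here, the experimental bottles are themselves autoclaved water, from the very batch used for the checks. The strain and storage conditions also match. No fresh tap water enters the experiment, so the recorded recovery applies. Changing the chemistry now would only make the last points harder to compare with the earlier ones.

I will carry on as usual. I will add lanthanum chloride to 0.2 mM, mix for 20 minutes, let the flocs settle for 60 minutes, and remove the upper 90%. Then I will homogenize the remainder, extract it, and run qPCR with the normal controls. I will divide each total by the established overall recovery and plot log copies per liter against time for each temperature.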